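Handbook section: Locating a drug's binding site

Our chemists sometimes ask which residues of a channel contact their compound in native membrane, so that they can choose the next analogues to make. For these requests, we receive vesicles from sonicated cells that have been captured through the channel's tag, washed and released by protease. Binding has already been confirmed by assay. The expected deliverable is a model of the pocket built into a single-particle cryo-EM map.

A pocket model requires accurately aligned particles, and directly frozen affinity eluate can be too noisy to provide them. Clean it by size exclusion first.

1. Reserve some eluate as a control. Concentrate the remainder to 0.5 ml at 4 °C and spin at 10,000g for 2 minutes to clear aggregates. The filter alone is insufficient because it retains all contaminants above its cutoff.
2. Run a Superose 6 Increase 10/300 in elution buffer and collect the void, at roughly 8.5–9 ml. This is the key step. It can markedly improve contrast and distribution, probably because protease, free proteins and fragments enter the beads and fall behind the vesicles.
3. Concentrate to about 30 µl with the compound present, since bound drug may be lost on the column. Freeze immediately.
4. Compare micrographs and class averages with the control at equal vesicle concentration and similar ice thickness, because the gain has not been widely tested.
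5. Collect data from the better grids, and assign contacts only where the map resolves both compound and side chains.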